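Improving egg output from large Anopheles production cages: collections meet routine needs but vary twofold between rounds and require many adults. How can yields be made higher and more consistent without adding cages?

My best bet is uneven blood feeding, compounded by a shifting age mix. Stock each cage with a fixed number of pupae from one cohort and feed at five to seven days old, once mated. Remove sugar for about eight hours beforehand, leaving water, then offer fresh blood at 37 °C on several feeders in darkness. Feed again two days later and collect overnight two to three days after that.

For a few rounds, score engorgement and let 20 fed females lay individually. Below roughly 80% engorgement, work on the feed. Small clutches suggest undersized females, so reduce larval density and standardise food. If many don't lay, check spermathecae and allow longer for mating if they're empty. If all looks good, add laying dishes and hold humidity near 75%. Check shiny floors too, since gambiae may lay there in darkness. If you find eggs, dimly light a dish near the resting sites all night and see whether yields improve.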